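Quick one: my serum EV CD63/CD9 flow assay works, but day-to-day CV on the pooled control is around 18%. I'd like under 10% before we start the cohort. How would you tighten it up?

My first bet is sample handling and dilution, followed by instrument drift. To find out, stain five control aliquots independently, acquire one of them five times, and repeat on three days. Variation within one tube points to acquisition, between tubes to preparation, and between days to reagents or setup.

1. Standardise handling. Use single-use aliquots stored at -80°C, with identical thawing, mixing and clearing spins. Pipette at least 10 µL into low-binding tubes.
2. Fix the staining conditions. Use one lot of each antibody at a titrated, saturating concentration, spin out aggregates (about 16,000 g for 10 minutes), and make a master mix. Keep staining volume, EV input, incubation and time to acquisition constant. Small, crowded reactions can undercount CD63 even when the titration looks flat. This may not hold for serum EVs, so check once that more volume at the same antibody concentration, or fewer EVs, doesn't raise the percentage positive.
3. Calibrate daily. Set gates and fluorescence thresholds in MESF or ERF units, because small drifts move many dim EVs across the boundary. Check the measured volume with counting beads.
4. Tighten acquisition. Choose a dilution where counts scale linearly and intensity stays constant, and collect at least 2,000 positive events, giving about 2% counting error. Run buffer and antibody-only blanks.
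5. Drop any wash step if dilution gives acceptable background, since recovery varies.

Confirm the improvement over at least five days. If you stall at 12 to 15%, run triplicates and normalise each batch to the pool, checking the correction with a second, independent pool. Either way, balance cases and controls across days.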